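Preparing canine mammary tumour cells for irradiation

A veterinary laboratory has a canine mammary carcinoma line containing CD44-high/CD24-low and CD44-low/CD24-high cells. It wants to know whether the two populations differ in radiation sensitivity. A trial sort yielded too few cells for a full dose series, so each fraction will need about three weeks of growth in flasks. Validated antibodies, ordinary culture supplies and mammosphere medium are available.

The expansion medium largely decides which cells reach the irradiator. Mammosphere medium seems the natural choice, but it enriches stem-like cells in suspension mainly because other cells die. When ras-transformed human mammary cells grow attached in it, the stem-like fraction produces epithelial CD44-low/CD24-high cells within two weeks, and the sorted non-stem fraction is lost. In supplemented medium with serum, both can retain their phenotypes for about a month.

The evidence comes from one model, findings elsewhere are mixed, and serum itself is not proven responsible. A canine line therefore needs its own check.

1. Sort both fractions to above 99.5% purity.
2. Prepare DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. Penicillin/streptomycin may be included, but 1 µg/mL puromycin suits only resistant lines.
3. Grow both fractions attached for 14 days in this medium and in any other candidate. Compare viability, markers and morphology, then expand in one medium that maintains both.
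4. Base seeding densities and split intervals on each fraction's measured growth, as no optimum is established.
5. Measure CD44 and CD24 weekly and on irradiation day, setting gates against parental cells. In the human model, stem-like cultures should stay mesenchymal, vimentin-positive and cytokeratin-14-negative, so establish whether that profile applies here. If epithelial islands appear or CD24 rises, examine the medium before sorting again.
6. Test function on a separate aliquot. Seed 5,000 cells per well in mammosphere medium in ultralow-attachment 96-well plates, culture for seven days, then dissociate and reseed. Stem-like cells should form spheres again, while non-stem cells should give only tiny aggregates.

Attribute a difference in radiation survival to the two states only if the cultures were still distinct when irradiated.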